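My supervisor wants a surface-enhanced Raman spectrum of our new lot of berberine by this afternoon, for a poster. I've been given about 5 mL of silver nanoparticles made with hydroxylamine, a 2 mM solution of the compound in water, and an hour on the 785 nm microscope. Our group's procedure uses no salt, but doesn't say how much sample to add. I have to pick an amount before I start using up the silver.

Most people would add plenty to coat the particles, but 10-100 µM gives severalfold less signal than 1 µM, while 0.1 µM gives none. Berberine sets how the silver aggregates, and a monolayer estimate is too loose to find that narrow peak. I'll dilute to 20 µM, mix one part with nineteen of colloid, and measure immediately. Since that optimum is approximate, I'll also try 0.5 and 5 µM in fresh portions, looking for the strongest extinction band near 700 nm. Simply seeing aggregates won't do, because overdosing makes them too.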